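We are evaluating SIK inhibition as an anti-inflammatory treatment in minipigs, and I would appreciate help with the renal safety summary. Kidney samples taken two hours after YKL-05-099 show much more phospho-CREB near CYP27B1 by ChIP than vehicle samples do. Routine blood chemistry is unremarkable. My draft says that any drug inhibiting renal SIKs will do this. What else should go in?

Before generalizing, check whether this compound released parathyroid hormone (PTH), which could produce that signal despite ordinary blood chemistry. It can in mice, though findings with SIK inhibitors disagree and pigs need their own test. Draw serial samples for PTH and FGF23 from 30 minutes through one day, including hours one, two, and three. Repeat with an unrelated scaffold such as SK-124, confirming target engagement by CRTC2 ChIP. If only YKL-05-099 elevates PTH and phospho-CREB, replace your class-wide claim with a probable hormone-mediated effect, pending PTH blockade.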